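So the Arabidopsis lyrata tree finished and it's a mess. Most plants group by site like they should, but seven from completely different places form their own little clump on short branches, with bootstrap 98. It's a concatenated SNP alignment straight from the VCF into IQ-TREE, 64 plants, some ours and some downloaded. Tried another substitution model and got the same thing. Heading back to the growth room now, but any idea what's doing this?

My best bet is a batch effect, with those seven sharing a data source or low coverage. If separate VCFs were merged and absent genotypes became reference calls, they would all resemble the reference and cluster on short branches. Bootstrap support only shows that the signal is consistent, and changing models won't remove it.

When you're back, run bcftools stats -s - on the VCF and compare depth, missingness, heterozygosity and nonreference counts, noting each plant's source. Few nonreference calls with suspiciously little missing data points to reference filling. Fix that by calling all 64 jointly from reads. If depth is low or missingness high, mask genotypes below about 8 reads. Shallow plants can still look too much like the reference, so plot distance to it against depth and rebuild with plants above where any trend levels off. Tolerate some missing calls, since requiring nearly every plant can discard real variation.

If the seven are unusually heterozygous instead, suspect contamination or tetraploids, which occur in A. lyrata. IQ-TREE treats heterozygous codes as ambiguity, which can shorten branches. Allele balance peaks near 25%, 50% and 75% suggest tetraploids, best analysed separately. Nearly identical genotypes, including heterozygous sites, suggest duplicates or mislabelling.

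Should the clump survive, check it with a PCA and show trees with and without the seven. For the rerun, use GTR+ASC on variable sites only, since SNP alignments otherwise inflate branch lengths.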